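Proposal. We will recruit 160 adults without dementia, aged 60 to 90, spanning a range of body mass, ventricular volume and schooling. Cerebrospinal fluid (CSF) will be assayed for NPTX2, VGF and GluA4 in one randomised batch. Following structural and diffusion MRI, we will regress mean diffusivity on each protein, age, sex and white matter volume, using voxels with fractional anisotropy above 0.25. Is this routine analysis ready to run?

Review. Assay batch effects are the obvious objection, but the single randomised batch answers it. My concern is that participants will vary in a background quantity that may enter the measurements themselves. People with more of such a quantity can appear different in the very respect being studied. Evolution experiments meet this when short-lived mutations, unique to one population, inflate the total against which shared mutations are counted, making equally repeatable lineages look less so.

Here the quantity is ventricular volume. A larger fluid space may dilute all three proteins, and even slight CSF contamination raises a voxel's diffusivity. The slopes would be biased negative, and the authors could announce a relation between synaptic and white matter damage that owes much to anatomy.

The mechanism is unproven, but such associations can pass the anisotropy cutoff and white matter adjustment, then fade on allowing for ventricles. I therefore request one addition before approval. Regress ventricular volume on intracranial volume, save the standardised residual, and refit with it for every protein and region in the same participants. Tabulate both coefficients, their confidence intervals and the proportional shrinkage, since lost significance alone may reflect poorer precision. Where shrinkage is substantial, state that the association cannot be distinguished from ventricular enlargement.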